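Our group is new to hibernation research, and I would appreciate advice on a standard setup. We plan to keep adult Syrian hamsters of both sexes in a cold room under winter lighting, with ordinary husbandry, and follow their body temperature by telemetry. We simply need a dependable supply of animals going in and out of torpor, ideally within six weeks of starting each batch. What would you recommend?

Make food supply part of the protocol. Cold and short days with ordinary feeding take around three months, but a shortage after acclimation saves about two.

1. Obtain specific approval for restriction in the cold, including weight-loss and bout-length rescue limits. Failed arousal can be fatal.
2. Spend days 0–20 at 5 °C with eight hours of light, single housing and normal food. Always supply water. Shortening this stage risks animals entering torpor without continuing to cycle.
3. Aim for 115–135 g by day 21, as hamsters over 140 g often do poorly.
4. Take out stored food, preserving nests. Offer 10 g on day 21, 5 g on day 22, then 3 g daily.
5. Expect torpor near day 31. Record temperature at least every 90 minutes, counting only cycles with spontaneous rewarming.
6. Observe torpid animals' breathing for five minutes daily, and seek immediate veterinary help if it is undetectable.

The evidence comes from one laboratory and leaves chow versus sunflower seeds unresolved, so check weight loss, onset and arousals on one food first. Avoid this approach for studying spontaneous onset or anything underfeeding would confound.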